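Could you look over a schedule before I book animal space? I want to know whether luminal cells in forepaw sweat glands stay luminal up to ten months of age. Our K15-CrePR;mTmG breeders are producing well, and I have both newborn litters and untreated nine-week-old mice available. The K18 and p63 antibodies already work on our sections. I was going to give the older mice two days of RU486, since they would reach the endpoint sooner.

Use the newborn litters, give RU486 daily on postnatal days 5 through 9, and let them age to ten months without another dose. K15 appears selective for luminal cells while glands form, but in adults even your two-day pulse would label myoepithelial cells. These persist for months and would look like luminal cells that had switched identity.

Pilot the pup dose first. On day 22, stain baseline paws for K18 and p63 and take confocal stacks. In each mouse, divide green myoepithelial cells by all green coil cells. Go ahead if the answer is about zero and luminal labeling plainly exceeds vehicle levels. If not, test a smaller early dose or validate another luminal driver.

Book separate cages for vehicle litters through ten months to measure leak. At the end, compare coil, duct and epidermis individually with baseline, and consider switching only for myoepithelial labeling beyond initial contamination and leak.

Not every lab sees the same selectivity, so induce a few of your nine-week-olds as a check. Both layers should turn green.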